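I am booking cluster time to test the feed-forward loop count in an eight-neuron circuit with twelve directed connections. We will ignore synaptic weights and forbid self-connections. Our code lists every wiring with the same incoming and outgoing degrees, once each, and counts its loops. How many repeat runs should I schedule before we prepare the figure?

Repeats matter when a run sees only part of the possibilities, and its internal agreement hides how much another part would differ. A PCR of long DNA repeats can show peaks that the next reaction lacks, possibly because few templates get copied. Motif tests by edge switching are vulnerable because a chain can stay among similar networks, exaggerating significance even after 10,000 samples.

Your code takes no sample, however. It visits every allowed wiring, so there is no chain to get stuck, and a second run would return the identical distribution.

Book one run. Calculate the exact p-value as the fraction of listed wirings, including your own, with at least the observed number of loops. Plot that distribution, mark your circuit on it, and label the axis as a count, since many programs report a share of subgraphs instead.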